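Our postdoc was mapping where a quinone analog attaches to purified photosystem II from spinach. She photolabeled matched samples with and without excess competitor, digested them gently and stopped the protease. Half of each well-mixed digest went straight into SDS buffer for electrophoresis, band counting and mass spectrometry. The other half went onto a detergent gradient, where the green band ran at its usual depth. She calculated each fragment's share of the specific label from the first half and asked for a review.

Start by tracing which material supplied the counts. Hers came from a representative portion of the complete digest, taken before any separation, so her calculation stands.

There would be reason for concern had she counted only the green band. Proteolyzed complexes may drop labeled pieces in detergent while sedimenting at almost the same rate, which inflates the apparent contribution of whatever remains attached. Her gel samples contained attached and detached pieces alike. Whatever happened in the centrifuge tube cannot affect those numbers, and searching its upper fractions is unnecessary for this question.

She can finish in the standard way. With loading matched, each band's signal without competitor minus its signal with competitor gives its specific label, and dividing by the total over the identified fragments gives its share. Using half the digest scales all bands equally, so that factor cancels.

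Her figure should show parent fragments together with their cleavage products and any unlabeled overlaps. The legend should describe where the probe attached, without treating stronger labeling as tighter binding.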